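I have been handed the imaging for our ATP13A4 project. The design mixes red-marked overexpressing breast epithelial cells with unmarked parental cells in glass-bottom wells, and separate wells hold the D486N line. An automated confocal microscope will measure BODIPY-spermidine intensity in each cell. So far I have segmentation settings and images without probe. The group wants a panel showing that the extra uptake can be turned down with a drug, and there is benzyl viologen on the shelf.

My first decision is the drug. Benzyl viologen works on native uptake in some breast cancer cells, yet overexpressers like ours can stay fully bright in it. A microscope will not change that biology, and two matching panels might persuade us that the signal has nothing to do with ATP13A4.

I need the competing substrate MGBG, methylglyoxal bis(guanylhydrazone). I will give it at 10 µM for half an hour, add 1 µM probe for two hours, then wash and image at fixed, unsaturated settings. Every cell type gets vehicle wells too, all with heat-inactivated serum and without aminoguanidine. I also need a viability stain, since losing the sensitized overexpressers could mimic inhibition.

I will average background-corrected intensity by cell type within each well. The fraction blocked is one minus the ratio of the wild-type-minus-D486N difference with drug to that difference with vehicle. I expect the red cells to dim, perhaps only partly, while their neighbors hardly change.

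The evidence covers just one overexpression background, so my first plate will carry both drugs. MGBG is not specific, so the dead mutant remains my basis for crediting ATP13A4.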